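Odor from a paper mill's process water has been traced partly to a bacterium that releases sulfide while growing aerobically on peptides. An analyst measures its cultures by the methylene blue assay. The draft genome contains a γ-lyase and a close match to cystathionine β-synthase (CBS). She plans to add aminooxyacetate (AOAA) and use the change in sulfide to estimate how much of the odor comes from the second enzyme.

Let the cells make sulfide at rate P and recapture a fraction f. Measured release per unit of biomass then follows R = P(1 − f). With primes marking treated cultures:

R′/R = (P′/P) × (1 − f′)/(1 − f).

The usual estimate of an enzyme's share, 1 − R′/R, requires f to stay constant. However, a bacterial CBS match is frequently CysK, the enzyme that recaptures sulfide into cysteine. AOAA attacks its pyridoxal phosphate, so f should fall. With the lyase still producing, P′ is close to P, and R′ exceeds R. Sulfide goes up, and the calculated share is negative. A peptide-rich medium does not justify setting f to zero.

The analyst should therefore check the annotated reaction and, if it is cysteine synthesis, expect an increase. She should measure density-normalized sulfide at zero and 50 μM AOAA, then titrate, remembering that high doses or a true CBS can lower P.

Support for this behavior is limited to *Shewanella oneidensis*, without direct measurement of CysK inhibition. A matching rise in her own cysK deletion, reversed by complementation, would support a sink.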